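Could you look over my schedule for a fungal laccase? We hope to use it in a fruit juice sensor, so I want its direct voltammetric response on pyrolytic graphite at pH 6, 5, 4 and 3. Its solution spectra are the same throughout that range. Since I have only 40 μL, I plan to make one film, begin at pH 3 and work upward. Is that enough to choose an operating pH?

Reverse the order, so that pH 3 comes last. Solution spectra cannot tell you whether a protein will keep exchanging electrons with graphite. The copper protein AcoP stays folded at pH 2.8, yet largely loses its graphite wave at 3.5 or below, and anecdotally milder buffer does not bring it back. Nobody knows how common this is, but if your laccase does likewise, starting at pH 3 could spoil every later reading.

Test reuse with two small films:

1. Record a stable response from each at pH 5, keeping oxygen levels consistent.
2. Move one to the test pH, starting with 6, then 4, then 3.
3. After each exposure, return it to pH 5 and rescan over time.
4. Give the other identical transfers, all at pH 5, to measure ordinary film decay.

If the test film recovers to the control's level, keep reusing it. If it stays lower, use a fresh film for each pH, descend in small steps, and choose your operating pH from those where the response holds steady.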